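A lane that should be blank sometimes glows on a nitrocellulose sheet. The sheet is meant to retain only RNA crosslinked to protein, but certain products hold RNA that was never crosslinked, by an unexplained route, and so exaggerate the bound amount.

A plastic-coated microscopy grid with no specimen can likewise end up strewn with microtubules. With specimens present, these strays look like binding partners. Blocking with serum at the working temperature reduces them. In both cases, leaving out the supposed reason for binding exposes what the support does alone.

**Exercise**

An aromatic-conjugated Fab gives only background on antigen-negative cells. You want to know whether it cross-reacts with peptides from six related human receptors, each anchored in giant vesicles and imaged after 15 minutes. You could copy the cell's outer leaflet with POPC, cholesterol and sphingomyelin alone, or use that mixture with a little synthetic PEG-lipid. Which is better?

**Solution**

The first choice surrounds each target with a wide, exposed support, and enough low-grade contacts can imitate recognition. The bilayer would act as the sheet and grid do, retaining probe regardless of the peptide, so all six receptors might be declared cross-reactive.

Choose the second. Aromatic-conjugated Fabs can bind bare, cholesterol-rich vesicles without an epitope, although they spare cells, probably because of the glycocalyx. Whereas grids are blocked afterwards, here a stand-in for that coat goes in with the lipids. Try 0 to 5 mol% DSPE-PEG2000 in peptide-free vesicles at the working Fab concentration. Adopt the lowest level that reduces the conjugate to the unmodified Fab's reading, likely 2 to 3 mol%, and screen the six peptides there alongside the true epitope.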